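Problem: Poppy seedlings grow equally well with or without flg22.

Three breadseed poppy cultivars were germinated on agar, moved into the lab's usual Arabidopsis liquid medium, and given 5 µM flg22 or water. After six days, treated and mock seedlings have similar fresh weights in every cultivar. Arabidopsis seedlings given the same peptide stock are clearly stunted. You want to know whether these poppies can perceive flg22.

The usual approach is to take the stunted Arabidopsis as proof that the assay works and score the poppies as insensitive. That control verifies the peptide, but it cannot validate the medium. Standard Arabidopsis medium contains 1% sucrose, which can hide growth inhibition in poppy while Arabidopsis goes on responding. Repeat the treatment without sucrose.

1. Germinate seeds for two to five days on solid Murashige and Skoog (MS) medium. At this stage, 1% sucrose is acceptable.
2. Prepare liquid MS with vitamins at pH 5.7, with no sucrose. For comparison, prepare an otherwise identical batch with 1% sucrose.
3. Move seedlings into 24-well plates holding 500 µL per well. For each cultivar and medium, give at least eight seedlings 5 µM flg22 and at least eight water.
4. Grow them for five to seven days at 23–25 °C under 16-hour days, without replacing either medium.
5. Weigh the seedlings, and then repeat the experiment independently.
6. Calculate percent inhibition as 100 × (1 − mean treated weight / mean mock weight), separately for each cultivar, medium, and experiment.

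Adopt the medium that gives healthy controls and reproducible inhibition. Expect responsive poppies without sucrose to end up about a quarter lighter than their controls, a smaller effect than in Arabidopsis. If inhibition appears only without sugar, report the earlier negative as medium-dependent. Evidence that sugar alone causes the masking is limited, and the matched batches let you check it in your own cultivars.

If a cultivar still shows nothing, measure its reactive oxygen burst before calling it insensitive. Use luminol on leaf discs or Amplex Red on roots, because luminol on whole poppy seedlings can miss the response.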